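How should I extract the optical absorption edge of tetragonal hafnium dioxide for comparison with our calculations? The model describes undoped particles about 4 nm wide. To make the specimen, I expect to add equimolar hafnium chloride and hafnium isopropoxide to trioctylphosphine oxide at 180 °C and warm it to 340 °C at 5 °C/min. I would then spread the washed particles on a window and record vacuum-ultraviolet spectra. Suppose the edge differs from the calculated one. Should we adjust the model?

Fix the specimen before touching the model. Your schedule produces monoclinic rods from these precursors in trioctylphosphine oxide, so you would be comparing different phases and shapes. Introducing the same powder at 340 °C produces roughly 4 nm dots.

Degas 10 g of solvent under vacuum at 120 °C for an hour and heat it to 340 °C under argon. Add 2 mmol of each precursor, premixed in a glovebox, with rapid stirring and an argon counterflow. Shield the flask in a hood against the flammable, corrosive vapors. Try a two-hour hold with aliquots, cool to about 80 °C, wash with acetone and centrifuge.

Run powder X-ray diffraction on the batch you will measure, since high-resolution electron imaging can itself make dots monoclinic. Diffraction favors tetragonal for these dots but leaves room for cubic, which matters to your calculation, so try Raman spectroscopy or pair distribution analysis too. Confirm size at low electron dose. Then fit the absorption onset and compare it with the calculation for the structure your measurements support.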